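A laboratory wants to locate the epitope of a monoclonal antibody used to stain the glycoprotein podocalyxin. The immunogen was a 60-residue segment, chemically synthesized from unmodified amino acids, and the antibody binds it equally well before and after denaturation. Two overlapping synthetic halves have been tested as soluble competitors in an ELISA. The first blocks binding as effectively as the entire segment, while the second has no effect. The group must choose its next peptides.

Subdivide the first half and set the second aside. The justification follows from what produces the signal.

A competitor lowers the ELISA reading by occupying antibody sites. At free peptide concentration C, the occupied fraction is approximately C / (K + C), where K is the dissociation constant. Matching molar competition curves therefore imply similar K values, so the first half supplies essentially all the binding contacts.

Excluding the other half also assumes that trimming will not reveal a hidden epitope. That assumption can fail with cell-made glycoprotein fragments, where boundaries may affect exposure or glycan processing, and a negative subunit can contain a positive domain. Such material calls for testing every domain.

These peptides were synthesized without sugars, and recognition is independent of folding. Binding therefore tracks the presence of a continuous stretch of residues.

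Order 15-residue peptides offset by three across the first half, and titrate them beside the full segment. Take the overlap of the effective competitors as the core epitope, then substitute its residues individually with alanine to identify the important side chains.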